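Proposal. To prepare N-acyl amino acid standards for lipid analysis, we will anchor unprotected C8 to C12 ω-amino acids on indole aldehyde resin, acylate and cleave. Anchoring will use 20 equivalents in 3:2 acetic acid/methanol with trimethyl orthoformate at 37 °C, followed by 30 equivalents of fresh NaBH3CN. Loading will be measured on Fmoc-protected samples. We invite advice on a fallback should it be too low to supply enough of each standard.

Review. Incomplete reduction is the customary concern, but thirty equivalents of fresh reductant leave little room for improvement there. I would examine the preceding equilibrium, which is pulled forward by a sacrificial reagent. Reagents of that sort can have a hidden cost, since the reactivity that traps a by-product may extend to the substrates. In this proposal, orthoformate might remove amine from play or convert resin aldehyde into acetal. Every standard would be in short supply, and additional reductant would be unlikely to help.

Those explanations remain conjecture. As a practical matter, however, a large excess of 3 Å molecular sieves roughly triples the loading relative to orthoformate, even in this much acid, with no need to prepare a salt or ester. I would try sieves first, and preferably make them the primary method.

For each 150 mg of resin, use 5 g of sieve pellets and 5 mL of anhydrous methanol, adding the amino acid dissolved in 7.5 mL of glacial acetic acid. Shake horizontally for 18 hours at 37 °C. Separate the suspension from the pellets before the 18-hour reduction at room temperature, and specify hood venting for hydrogen and HCN, along with cyanide waste disposal. Because the gain may vary with chain length, wash each batch free of sieve dust and measure its own loading before acylating.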